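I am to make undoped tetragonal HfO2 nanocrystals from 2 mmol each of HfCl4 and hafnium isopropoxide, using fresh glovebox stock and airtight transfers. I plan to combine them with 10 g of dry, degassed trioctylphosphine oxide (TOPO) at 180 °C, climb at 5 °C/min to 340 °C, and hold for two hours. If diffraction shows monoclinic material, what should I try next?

Moisture is the usual suspect, but dry solvent and airtight handling make it a poor one here.

What catches my eye is that the reactants are together throughout the warm-up. A mixture can start reacting as soon as it is hot enough, so its product may be settled before the set point arrives. Mine would spend nearly half an hour between 200 and 340 °C, where crystals probably nucleate and lengthen along one axis. This schedule gives monoclinic rods, and blaming the final temperature would send me the wrong way.

Tetragonal dots come from adding the precursors to solvent that is already hot. I will premix and seal the powders in the glovebox, heat the TOPO alone to 340 °C, and tip them in at once with vigorous stirring against an argon counterflow, shielded and vented into the hood. I will start with a two-hour hold and repeat the diffraction. Adding at 390 °C keeps the phase and gives slightly smaller dots.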